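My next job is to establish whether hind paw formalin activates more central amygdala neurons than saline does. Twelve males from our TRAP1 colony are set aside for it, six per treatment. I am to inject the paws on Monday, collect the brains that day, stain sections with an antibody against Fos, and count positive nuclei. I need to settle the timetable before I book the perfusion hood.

This line and this injection bring a timing problem to mind. When male TRAP1 mice get 4-hydroxytamoxifen (4-OHT) two hours after a paw injection, saline alone raises permanent labeling in the central amygdala. For that kind of tagging I would wait five hours, when saline is near baseline and formalin remains high.

But my readout is antibody staining of Fos protein. There is no 4-OHT dose to schedule and no tagged population to use later, so the genotype plays no part in the measurement. I will see the Fos present when the brain is fixed, and the saline group will show how much of it comes with an injection alone. The usual collection near peak Fos is right.

1. I'll habituate all twelve mice to the injection posture for five days, handling both groups alike.
2. On Monday I'll inject equal volumes of formalin or saline into the same hind paw, without anesthesia. I'll alternate treatments and space the mice twenty minutes apart so that the perfusions don't pile up.
3. Each mouse will go back to its cage and remain undisturbed.
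4. Ninety minutes after its own injection, I'll deeply anesthetize and perfuse it. The interval will be identical for saline and formalin.
5. I'll postfix and section the brains, then stain both groups together with the same antibody batch, including a few sections without primary antibody.
6. I'll image matched levels with fixed settings and count nuclei blind to treatment.
7. I'll calculate one mean density per mouse and compare the six formalin values with the six saline values. The excess over saline is my formalin effect.

With the first paw injection at 9:00, the first perfusion falls at 10:30. I'm booking the hood from then.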